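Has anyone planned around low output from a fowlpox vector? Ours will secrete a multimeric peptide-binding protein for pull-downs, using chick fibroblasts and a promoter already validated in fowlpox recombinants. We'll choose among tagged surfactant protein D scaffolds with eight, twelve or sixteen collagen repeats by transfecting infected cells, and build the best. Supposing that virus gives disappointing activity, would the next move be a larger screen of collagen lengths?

Best answer: Many would blame the promoter, but you already know that yours works in this vector.

Notice instead that you would be returning to a proxy just after it had failed to predict the real thing. If a weakness appears only under production conditions, no amount of searching outside them will select against it, especially when every candidate has the same suspect part.

Your proxy is plasmid expression, and all your candidates contain collagen. A larger screen might hand you another poor producer, and convince you to abandon a usable scaffold.

I single out collagen because, in Copenhagen vaccinia, fusions containing it can win by transfection yet express badly from the genome, where a collagen-free fusion with a linker overtakes them. The evidence is narrow and there is no established mechanism, so in fowlpox this is only a possibility to check.

Try zero repeats, keeping the N-terminal peptide and coiled coil and adding a flexible linker before your binding domain. Provided it's active, build it now, beside the screen winner, even if its score is modest. Compare the two recombinants at the same multiplicity and harvest time. If the same problem is present, the collagen design should give a weaker band on a reducing tag blot, despite good expression in the screen. Either way, proceed with the virus whose titrated supernatant is consistently more active.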